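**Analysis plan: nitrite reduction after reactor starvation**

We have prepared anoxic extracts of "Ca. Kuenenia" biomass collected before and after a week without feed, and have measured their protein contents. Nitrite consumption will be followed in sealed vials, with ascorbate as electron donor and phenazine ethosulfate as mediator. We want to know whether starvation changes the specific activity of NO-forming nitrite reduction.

Rates from these extracts depend on vial handling: ample headspace raises them, probably by drawing off inhibitory NO, yet shaking can depress them. We will therefore incubate 0.3 mL reactions, containing 30 µg protein per mL, motionless in anoxic 20 mL vials for four hours at 30 °C in darkness. Diffusion should clear NO from so shallow a layer. Blank-corrected linear consumption in µM/s, divided by 0.03 mg/mL, gives nkat/mg for each condition. Evidence on agitation is limited, but we will adopt it only if matched shaken vials outperform stationary ones.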